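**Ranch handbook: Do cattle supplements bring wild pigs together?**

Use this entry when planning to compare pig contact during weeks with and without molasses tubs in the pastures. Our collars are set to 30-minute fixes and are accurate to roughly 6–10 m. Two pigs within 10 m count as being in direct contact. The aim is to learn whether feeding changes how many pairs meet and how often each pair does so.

A quick analysis that fills in the tracks, finds more pairs and discards the raw rates would overlook any pairs whose contact went down. With settings like ours, interpolation lowers direct rates for about as many pairs as it raises in at least one wild pig population. Some pairs lose all their contacts, even as the number of contacting pairs grows.

1. Calculate each pair's daily rate from the raw fixes and save it. Without this baseline, you cannot see a decline.

2. Fit a continuous-time correlated random walk to each pig and predict one position per minute. Shared visits to a tub can fall entirely between fixes.

3. Give each half-hour a 1 when any predicted minute shows contact, and a 0 when none does. This puts minutes and fixes on a common scale.

4. Compare the rates for every pair, counting those gained, lost, increased and decreased in fed and unfed weeks. This is the essential step, since new links between sounders can mask losses within them.

5. If rates fall, rescore a few affected high-contact pairs using the same fixes, timestamps, threshold, time tolerance and daily denominator. Unequal rules, such as a one-minute allowance given only to raw fixes, could create a deficit.

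6. Trace each of their raw contacts to its predicted half-hour. If nearly all are still there, use the consistently scored interpolated rates, because the deficit came from scoring or aggregation. If many are missing and the fitted positions have spread apart, the fit is deleting them.

7. In that last case, you may try forcing the tracks through the fixes. Treat this as experimental, since it would also bring back any false raw contacts.

8. Wherever losses persist after step 5, put both rates in the ranch report, even if forcing closes the gap, and state the feeding effect under each.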